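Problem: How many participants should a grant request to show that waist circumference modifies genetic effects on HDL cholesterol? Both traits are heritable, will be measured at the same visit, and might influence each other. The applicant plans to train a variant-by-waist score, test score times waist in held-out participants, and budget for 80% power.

Waist is itself heritable, and HDL might modify its genetics. A reverse interaction explaining about a tenth of waist variance consistently makes the planned test falsely significant, because the product contains HDL. Size the grant for interaction score × waist's additive polygenic score, plus the mirror test with the traits swapped. Using real genotypes and realistic trait distributions, simulate no interaction and each plausible one-way interaction across sample sizes, splitting 80:20 for training and testing. Request the smallest sample giving about 5% false positives and, after multiple-testing correction, 80% power both ways.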